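Can a filter manufacture a trend? Immunologists usually recognise Thetis cells by a protein called RORγt, although one subset makes very little of it. Many real members fall below the cutoff. The subset then looks both rarer and more uniformly positive for that protein than it really is.

Genome analysts look for stretches of DNA that mobile elements have dragged to new locations. If they accept only stretches of at least 30 bases, they miss real ones that are shorter, and the events look fewer and longer. Both filters remove the inconspicuous cases, leaving survivors that flatter the original assumption.

**Exercise**

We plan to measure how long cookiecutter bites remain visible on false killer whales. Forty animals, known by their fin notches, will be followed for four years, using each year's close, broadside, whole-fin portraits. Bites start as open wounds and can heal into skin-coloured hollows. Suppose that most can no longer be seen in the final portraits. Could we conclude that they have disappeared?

**Solution**

The portraits are chosen by a standard meant for fins, which does the work of the protein cutoff or length limit. Open wounds remain obvious under it, but hollows may slip away like dim cells and short DNA segments. We could underestimate persistence and dismiss useful identifying marks.

Depressed bites on Rice's whales can show more clearly from an oblique position, probably through shading. This limited observation justifies a check in our species. Keep frames with readable skin at every angle and distance, grade them by focus and contrast, and put angle and fin visibility in a separate fin grade. Before recording any bite as lost, follow its location through approaching, broadside and departing views. A hollow visible in any of them has persisted.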